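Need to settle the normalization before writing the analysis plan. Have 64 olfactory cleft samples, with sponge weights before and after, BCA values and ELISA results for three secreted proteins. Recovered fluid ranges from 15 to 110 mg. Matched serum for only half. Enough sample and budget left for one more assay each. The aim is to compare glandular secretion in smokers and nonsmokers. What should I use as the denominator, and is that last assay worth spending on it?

Use recovered fluid mass as the denominator, reporting each protein per mL of mucus and taking 1 mg as 1 µL. If you eluted in buffer, correct each sample by (buffer volume + fluid volume) / fluid volume. Total protein is a poor primary denominator because smoking can increase plasma leakage, making secretion look lower when it hasn't changed.

Yes, I'd spend the last assay on albumin in all 64, as a check on that leakage. Urea correction needs matched serum, and your weights already give you the dilution.

I'd prespecify the following:

- Model log concentration against smoking status, adjusting for age, sex and plate, and report geometric mean ratios with correction for three comparisons.
- Compare fluid mass between groups and, if collection time was fixed, total analyte per sponge. Lower concentration with an unchanged amount suggests more watery mucus.
- Repeat the analysis per mg of total protein, and separately with log albumin as a covariate. A difference that appears only per mg of protein, alongside raised albumin, suggests leakage.
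- Check the result without samples below about 25 mg, where weighing error and evaporation matter most.

Run a dilution series on a small pool first, since albumin will probably need diluting thousands of times for ELISA. Describe the outcome as mucus concentration, because a single sponge doesn't measure secretion rate. Cleft sponges may also collect mostly respiratory mucus, so be cautious about attributing a difference specifically to Bowman's glands.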